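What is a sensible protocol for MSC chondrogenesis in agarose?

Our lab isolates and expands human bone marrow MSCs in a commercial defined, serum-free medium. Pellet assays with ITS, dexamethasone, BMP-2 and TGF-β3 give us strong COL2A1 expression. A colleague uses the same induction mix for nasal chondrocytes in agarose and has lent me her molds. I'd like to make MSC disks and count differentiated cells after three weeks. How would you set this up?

Save some of your expansion medium, and add it at about 5% to the induction mix from casting until harvest. Without it, serum-free-expanded marrow MSCs may die in agarose within roughly ten days. Neither your pellets nor your colleague's gels can reveal this, because pellets and chondrocytes tolerate the plain mix. The cause is unsettled, though lost attachment and cell contact are plausible.

The supplement known to preserve survival while permitting differentiation is 5% SPE-IV, and support for it is limited to one lab and one concentration. If your product is different, try a range such as 0%, 2.5%, 5% and 10%. The active component hasn't been identified, so switching to ITS+ for its albumin is not a dependable shortcut.

**Medium:** Add the expansion medium to high-glucose DMEM containing ITS (1%), sodium pyruvate (1 mM), ascorbate-2-phosphate (50 µg/mL), dexamethasone (100 nM), penicillin/streptomycin (1%), BMP-2 (50 ng/mL) and TGF-β3 (10 ng/mL).

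**Culture:** Suspend first-passage cells in 2% low-melting agarose at 9 million/mL, mold 100 µL disks, and keep them in 24-well plates. Refresh the medium every day for the first three days, then at intervals of two to four days.

**Survival:** At about day 10, stain undigested gels from each dose with live/dead dyes. Released cells are a poor guide, because around half can be dead, perhaps from the extraction.

**Counting:** At day 21, treat each gel with 500 µL of 100 U/mL agarase at 37°C for one hour. Label with a fixable viability dye and then an integrin α10 antibody. Fix, permeabilize, label procollagen IIB, and analyze live cells by flow. Use IIB as your main count, since α10 misses some converted cells and total collagen II also picks up nonchondrogenic IIA. Extracellular matrix may still be absent at this stage.

Settle on a dose that gives both good survival and good IIB expression.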